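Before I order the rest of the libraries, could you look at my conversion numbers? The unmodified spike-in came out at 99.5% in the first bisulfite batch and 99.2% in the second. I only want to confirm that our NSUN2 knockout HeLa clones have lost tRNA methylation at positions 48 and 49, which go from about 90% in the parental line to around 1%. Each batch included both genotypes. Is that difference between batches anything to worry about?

No, that difference is nothing to worry about, so go ahead and order the rest. Conversion of 99.5% and 99.2% means backgrounds of 0.5% and 0.8%, both good for tRNA. A gap of 0.3 percentage points is negligible beside a fall from 90% to 1%, and having both genotypes in each batch means batch cannot explain the loss.

The remaining 1% is about what incomplete conversion would leave, especially as folded tRNA often converts slightly less well than a spike-in. I would describe it as methylation reduced to near background, and report each clone separately with the conversion rate for its batch. There is no need for a batch correction or a repeat.

Keep the same protocol for the remaining libraries, with both genotypes and the spike-in in every batch. For the figure, include C38 of tRNA-Asp if your reads cover it. DNMT2 methylates that site, so it should stay high in the knockouts and show neatly that the loss is specific to NSUN2.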